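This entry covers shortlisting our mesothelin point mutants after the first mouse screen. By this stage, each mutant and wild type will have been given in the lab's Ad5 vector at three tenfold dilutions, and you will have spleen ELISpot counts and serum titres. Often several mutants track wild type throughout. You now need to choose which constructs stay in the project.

Discarding tied mutants is customary, but potent adenoviral delivery can hide improvements. Dilution may simply leave fewer cells, each still making plenty of antigen.

1. Pilot wild-type mRNA in lipid nanoparticles, starting at 1.5 µg for intramuscular prime and boost, because you need weaker but measurable responses.
2. Compare mutants with wild type there, using about ten mice each, because evidence for masking is limited and needs checking.
3. Test mutations aimed at antigen-presenting cells in human dendritic cells, since mice may miss their effects.
4. Discard only when confidence intervals also exclude worthwhile gains here, since noisy ties settle nothing.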